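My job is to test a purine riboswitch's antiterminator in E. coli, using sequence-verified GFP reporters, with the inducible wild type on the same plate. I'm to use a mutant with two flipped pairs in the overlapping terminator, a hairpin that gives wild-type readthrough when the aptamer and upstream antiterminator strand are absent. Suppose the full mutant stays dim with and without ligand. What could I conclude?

A stray mutation in GFP would be most people's first thought, but sequencing covers that. More interesting is that I'm altering bases used by two folds, so I could damage both while meaning to remove one. With four or more loop-end flips, a fully paired terminator can leak enough to leave the switch on.

For that to confuse me, this hairpin would have to terminate abnormally. It behaves like wild type when it has no competitor, which puts these two flips within the range where the design works.

I can take the ordinary reading, then. Low expression in both conditions, with a normal terminator, supports loss of antitermination. I'll run the plate as planned and, if the mutant stays dim, report support for the proposed antiterminator.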